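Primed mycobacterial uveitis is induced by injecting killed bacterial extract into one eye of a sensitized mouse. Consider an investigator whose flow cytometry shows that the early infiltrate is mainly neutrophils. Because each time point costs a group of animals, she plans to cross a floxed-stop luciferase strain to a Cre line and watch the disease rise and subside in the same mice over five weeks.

Light in such an experiment can come from any cell that has expressed Cre, or descends from one that did. The camera therefore records the infiltrate together with a large background from neighboring tissue, which changes at every session.

For this reason, use LysM-Cre. The tempting alternative, S100A8-Cre, may show no dependable difference between the eyes of a live mouse even when neutrophils predominate. Its glowing skin is a possible, untested explanation.

Shield the ears and snout, image ten minutes after luciferin, and average three or four exposures. Subtract the fellow eye's flux from the inflamed eye's flux, then divide by the flux from fur on the crown. Simple change from baseline would count general brightening as disease.

Support for this driver preference is limited, so verify in a few animals that the index rises above baseline and sham levels and parallels cytometry. Confirm uveitis by optical coherence tomography. The result reflects myeloid cells in and around the eye, and the neutrophil share needs its own measurement.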